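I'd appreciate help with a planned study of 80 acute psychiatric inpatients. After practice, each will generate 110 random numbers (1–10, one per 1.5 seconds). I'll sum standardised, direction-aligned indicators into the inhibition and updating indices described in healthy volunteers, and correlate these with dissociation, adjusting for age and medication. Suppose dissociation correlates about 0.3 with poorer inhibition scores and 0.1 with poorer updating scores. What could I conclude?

The first thing I would consider is whether indices derived in healthy volunteers hold together in acutely ill patients. Much of their grouping comes from the arithmetic of the sequences. Counting in steps alters adjacency, runs and turning points together, while uneven use of the digits alters redundancy and the time taken to use all ten. Those links hold whoever produces the numbers, so a regrouping large enough to change the meaning of your sums is unlikely. I would use them as planned.

With 80 patients, a correlation of 0.3 has a 95% interval of roughly 0.08 to 0.49 and a p value near 0.01, which survives correction for two tests. The interval for 0.1 is roughly −0.12 to 0.32. The gap between the two is too small to establish that inhibition is selectively affected.

You could conclude that greater dissociation is modestly associated with poorer inhibition of stereotyped responses, after allowing for age and medication, with no clear evidence of an association with updating.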